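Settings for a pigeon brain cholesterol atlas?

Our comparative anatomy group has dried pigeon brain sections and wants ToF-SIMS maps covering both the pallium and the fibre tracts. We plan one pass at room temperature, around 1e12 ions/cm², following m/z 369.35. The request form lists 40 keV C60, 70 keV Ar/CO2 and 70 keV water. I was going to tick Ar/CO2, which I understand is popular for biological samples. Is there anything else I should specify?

Ask for water clusters first, and bring spare sections. The pallium is largely grey matter, where Ar/CO2 can leave cholesterol almost invisible. Your atlas could end up showing bright tracts in apparently cholesterol-free tissue.

Ar/CO2 is popular because it desorbs molecules softly. However, the signal also depends on how much material comes off and how much of it becomes charged. These clusters operate not far above the energy per mass at which yields fall away, and they lack water's boost to ionisation. In your kind of acquisition, 40 keV C60 fragments more cholesterol and still delivers more m/z 369.35. It is an uncertain substitute for water, though. Depending on the laboratory, C60 may be the brightest option or may barely detect grey matter, for reasons not yet established.

Here is what to request.

1. Specify polarity along with the beam. Your peak is the positive water-loss ion. If you add negative-mode m/z 385.35, use water, because both alternatives are weak in grey matter.

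2. Specify cluster size using n = beam energy / (target energy per mass × mean constituent mass). For positive mode, 70,000 / (0.20 × 18) gives roughly 20,000 water molecules. For negative mode, use 0.35 eV/u, which gives about 11,000.

3. Compare beams on untouched spare tissue at an identical dose. Birds have no corpus callosum, so take about five areas in the optic tract and five in the pallium. Average yield = counts / (dose × area) for each region and beam.

4. Look for cholesterol across the whole section. If C60 or Ar/CO2 leaves the pallium dark, recheck with water.

5. Compare the tract-to-pallium ratio with an independent assay of dissected tissue. Prefer water if the atlas should convey relative abundance, since it seems less susceptible to matrix effects.

Don't skip the comparison. The ranking has limited replication on one instrument model, and the gaps may differ in pigeon. C60's lead over Ar/CO2 also cannot be assumed at high doses.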